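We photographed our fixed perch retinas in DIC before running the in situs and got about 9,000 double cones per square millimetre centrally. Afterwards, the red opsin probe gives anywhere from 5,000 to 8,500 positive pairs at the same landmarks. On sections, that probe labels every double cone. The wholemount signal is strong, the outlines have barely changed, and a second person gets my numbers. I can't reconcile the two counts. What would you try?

My best bet is that some cones are being knocked off during the in situ. They project from the surface and become fragile after proteinase K and hot washes, so you can lose them without changing the retina's outline.

Go back to your worst and best landmarks in DIC at high power and compare them with the original photographs. Score each position in the mosaic as labelled, present but unlabelled, or empty. That should separate three possibilities.

1. Empty positions or stumps mean lost cones. Halve the proteinase K treatment and postfix for 20 minutes in 4% paraformaldehyde, adding 0.1 to 0.2% glutaraldehyde if detection is chromogenic. Keep each retina in one mesh basket throughout, rock gently, and mount photoreceptors up with spacers under the coverslip.

2. Intact but unlabelled cones mean uneven access, given that your sections label fully. Strong signal in their neighbours doesn't exclude this. Remove residual pigment epithelium and vitreous, cut the retina so it cannot curl, and hybridize with enough volume for it to move freely. Only in this case would I increase digestion.

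3. A complete, fully labelled mosaic means strong signal is merging adjacent pairs, which would mislead both counters equally. Shorten development or use less probe, and count at the focal plane where the inner segments separate most clearly.

If DIC is ambiguous after hybridization, section a low-count patch and look for broken or unstained inner segments. A nuclear stain alone could mislead you, because the nuclei can stay behind when inner segments shear off.

For the next run, photograph pieces of one retina and give them no proteinase K, half your usual treatment or the full amount. Photograph them again after the hot washes and after mounting to see when any loss occurs. Meanwhile, use 9,000 as your double cone density, with the sections as evidence that they express red opsin.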